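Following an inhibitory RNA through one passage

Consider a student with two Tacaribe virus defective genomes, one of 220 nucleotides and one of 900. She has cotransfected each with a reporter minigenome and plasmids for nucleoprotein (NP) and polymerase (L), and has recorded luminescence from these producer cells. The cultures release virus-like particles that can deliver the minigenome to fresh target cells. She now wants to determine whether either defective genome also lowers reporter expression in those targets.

The most important decision is to use untransfected targets for the primary measurement. Supplying them with NP and L increases luminescence, but can largely erase the apparent inhibition even though the particles contain less minigenome. The likely explanation is that abundant replication machinery relieves competition. A signal plateau or secondary spread may also obscure differences in input.

1. Titrate the producer plasmids. Use enough minigenome for a strong signal, and verify that halving NP and L together clearly reduces it.
2. Choose a minigenome near natural segment length, such as a 2.6 kb construct encoding nanoluciferase, glycoprotein and matrix protein. A short minigenome may respond to the smaller defective genome and miss the larger.
3. Prepare producers with each defective genome, with neither, and without L.
4. Collect supernatants at 72 hours. Apply equal portions to untransfected targets and to targets given NP and L, and read both after another 72 hours.
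5. Verify that the uninhibited control in untransfected targets clearly exceeds the no-L background and declines as supernatant is diluted. If helpers are indispensable, scale them by well area, titrate them and repeat the dilution series before accepting a negative result.
6. Calculate R = signal with defective genome / signal without it, separately for each target condition. An R below one in untransfected cells indicates carryover. If R is near one in the corresponding supplemented cells, the helpers have masked it.
7. Quantify minigenome and defective RNA in the released particles. A low R may reflect poorer delivery, ongoing competition or both, and distinguishing them requires a further comparison at equal minigenome input.

Evidence for masking is confined to one virus system, helper dose and time point, and the mechanism is unproven. Lower helper doses are untested, so both target conditions should be retained whenever the assay is adapted.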